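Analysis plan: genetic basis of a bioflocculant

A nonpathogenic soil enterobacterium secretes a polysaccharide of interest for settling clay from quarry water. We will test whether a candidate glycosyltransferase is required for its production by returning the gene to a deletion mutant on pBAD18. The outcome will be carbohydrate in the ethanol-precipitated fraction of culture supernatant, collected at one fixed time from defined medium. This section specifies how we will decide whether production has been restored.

Primary comparisons. The mutant carrying the gene will be evaluated under two conditions of equal standing: no arabinose and 0.2% (w/v) arabinose. Reproducible rescue in either will count as complementation.

Rationale. An analysis confined to induced cultures can reject a correct gene. For the putative glycosyltransferase EAMY_2231 of Erwinia amylovora, uninduced pBAD18 restores secreted polysaccharide, whereas induction leaves roughly mutant amounts and depresses wild-type output about as far. Whether our species shares this behavior is unknown, so the plan accommodates both outcomes.

Procedure.

1. All media will omit glucose, since it represses the promoter and could conceal uninduced rescue.
2. Each condition will include the empty-vector mutant as the negative control and the empty-vector wild type as the benchmark. The uninduced construct will never be used as a baseline.
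3. Polysaccharide and cell density will be recorded from independent cultures, and each test will be compared with controls grown in the same medium.
4. If induced rescue is weak, the wild type carrying the gene and the wild type carrying empty vector will be grown under both conditions. We will compare their growth and their polysaccharide divided by optical density.
5. If the induced gene reduces either measure relative to induced empty vector, weak induced rescue will not be accepted as grounds for rejection. We will report harm from induction and assign no mechanism, because this comparison cannot identify one.
6. Secondary traits, including clay settling, will be scored under both conditions, as uninduced rescue of one trait does not guarantee rescue of another.

Decision rule. If neither condition rescues, the gene will be classed as undecided and retested with intermediate doses or its native promoter. In all other cases, with or without harm in the wild type, we will accept complementation and adopt the rescuing condition for later flocculant assays.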